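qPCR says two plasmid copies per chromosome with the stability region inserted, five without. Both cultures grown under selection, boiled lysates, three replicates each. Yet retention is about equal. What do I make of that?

The region may well be helping, because equal retention at fewer copies suggests better stability per copy. However, boiled lysates can recover plasmid and chromosome unequally, so I would check the following:

1. Repeat the qPCR on purified total DNA from independent cultures at the same exponential-phase density. Check primer efficiencies and digest outside the amplicons, since supercoiled plasmid can amplify poorly.
2. Make sure the retention assay can show a difference. If both remain near 100%, extend it to 100 unselected generations and compare loss rates.
3. If the copy difference holds, compare the insert with a version carrying an inactivating mutation. Faster loss of the mutant at matching copy number demonstrates stabilisation.
4. If it is a type IA partition cassette, spreading ParB may be silencing replication genes. Try confining it with flanking lac operators plus lacIq on the backbone, without IPTG, then remeasure.

Plate the qPCR cultures with and without antibiotic too, because plasmid-free cells can persist under selection and lower the average.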